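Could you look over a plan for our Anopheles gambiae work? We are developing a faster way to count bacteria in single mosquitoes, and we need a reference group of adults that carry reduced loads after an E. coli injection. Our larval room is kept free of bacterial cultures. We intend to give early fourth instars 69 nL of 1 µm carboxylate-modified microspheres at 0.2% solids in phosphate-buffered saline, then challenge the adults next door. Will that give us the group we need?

Yes, that preparation suits the job. A nonliving injection gets people into trouble when they use heat-killed E. coli to ask whether larval infection changes adult immunity. In Anopheles gambiae, heated cells leave adult loads almost unchanged, although live cells lower them by roughly 60–80%. For that question, live E. coli has to be the main treatment, with heated cells only as a comparison.

You, however, are injecting undegradable microspheres, which lower adult loads by about 60% themselves. They test a response to particles, and since your reference group involves no claim about larval infection, that is all you need.

Deliver the 69 nL into the mesothorax, and set aside untreated and saline-injected larvae from the same cohort. When the adults are five days old, inject live E. coli into the thorax. Measure loads 24 hours later, comparing females with females and males with males. Describe the reference animals as microsphere-treated, keep the cultures next door, and go ahead with the beads.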